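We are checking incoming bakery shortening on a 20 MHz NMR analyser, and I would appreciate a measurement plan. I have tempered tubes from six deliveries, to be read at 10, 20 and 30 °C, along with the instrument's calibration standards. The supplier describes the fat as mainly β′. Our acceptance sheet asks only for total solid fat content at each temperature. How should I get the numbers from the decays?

Use the routine direct solid fat measurement. Simple decay fits become misleading when you divide the solid among polymorphs, since an α term can capture β/β′ signal. Your sheet asks only for total solids, so that division never enters the calculation.

Calibrate with your standards and equilibrate each tube according to your standard procedure. Read the signal near 11 µs (E₁) and 70 µs (E₂). With the calibrated dead-time factor f, calculate solids as 100·f(E₁ − E₂)/[f(E₁ − E₂) + E₂]. Average replicate tubes and compare them with the specification.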